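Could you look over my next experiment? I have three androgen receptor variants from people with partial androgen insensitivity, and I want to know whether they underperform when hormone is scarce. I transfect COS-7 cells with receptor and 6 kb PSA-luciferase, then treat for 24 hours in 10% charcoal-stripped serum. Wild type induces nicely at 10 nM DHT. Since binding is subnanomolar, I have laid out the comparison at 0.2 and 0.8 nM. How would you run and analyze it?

Change the reporter for those doses. Even with wild type, PSA may give only 1- to 2-fold induction at 1 nM and essentially none at 0.1 nM, leaving your variants no response to lose. A promoter can need far more hormone, and switch on more sharply, than binding suggests. Findings are mixed between laboratories, so establish this in your cells first.

1. Pilot wild type with PSA and with a reporter carrying two hormone response elements and a TATA box. The latter should respond well at 1 nM, though only modestly near 0.1 nM, and is your better choice for scarce hormone. Compare vehicle signals too, since high background shrinks fold induction.

2. Use vehicle and 0.1, 0.2, 0.8, 1, 2, 3, 5, 10, 30 and 100 nM DHT. The middle doses resolve the PSA rise, and the highest look for its plateau.

3. Fit fold = 1 + (maximum − 1) × c^n/(EC50^n + c^n), where c is concentration, leaving n free. A slope of one cannot explain baseline-subtracted signal rising more than tenfold across a tenfold dose step.

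4. If PSA is flat at low doses, inspect its 10 nM control and the parallel tandem reporter. If both respond, the promoter is the likely explanation.

5. Compare variants at responsive doses in at least three independent experiments. Normalize to receptor protein and express everything relative to vehicle-treated wild type, preserving basal differences. Calculate 100 × (variant/wild type − 1) in vehicle and at each dose, because a deficit at low hormone can become a gain at high hormone.

6. Confirm interesting variants on PSA at doses that activate it. Reporters usually agree, but an effect can reverse.

Repeat the pilot if you change cells, serum, ligand or receptor level, and don't assume that endogenous genes share the threshold.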